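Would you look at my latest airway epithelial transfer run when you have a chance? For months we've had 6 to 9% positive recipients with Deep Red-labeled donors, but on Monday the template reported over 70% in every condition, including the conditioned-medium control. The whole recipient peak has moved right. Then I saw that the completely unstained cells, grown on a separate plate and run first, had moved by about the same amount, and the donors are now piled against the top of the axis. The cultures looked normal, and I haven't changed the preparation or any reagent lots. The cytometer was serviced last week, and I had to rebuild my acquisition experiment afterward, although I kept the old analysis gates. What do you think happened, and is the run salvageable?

Most likely the far-red detector gain is higher, either from rebuilding the experiment or from the service, and your old gates no longer fit. Dye leakage can't explain a shift in separately grown, unstained cells run first. The recipient data are probably salvageable, provided they remain on scale and separable from donors.

1. Compare an old FCS file with Monday's for voltage or gain, detector, area versus height, and scaling. If these match, ask the facility about laser or filter changes and check their bead records.

2. Redraw the gate on Monday's unstained recipients using your original rule, and recalculate any compensation with on-scale controls. If conditioned medium returns to baseline and co-cultures to around 6 to 9%, keep the percentages and document the change.

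3. Discard the saturated donor intensities and don't compare raw intensities across dates. Repeat the run if positive recipients are clipped or donors can't be excluded.

4. Before the next run, lower the gain until donors are on scale, then save bead target values so you can restore the settings after any service.

If conditioned medium stays high after regating, suspect dye leakage as well. Even your usual 6 to 9% can include dye exchange, so confirm it with mito-GFP donors if you haven't already.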